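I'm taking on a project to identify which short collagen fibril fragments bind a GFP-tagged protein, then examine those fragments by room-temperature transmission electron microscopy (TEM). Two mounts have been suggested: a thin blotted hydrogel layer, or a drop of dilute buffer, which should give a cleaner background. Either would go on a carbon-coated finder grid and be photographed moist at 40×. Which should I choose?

Both mounts must dry after I've recorded where everything is. That matters whenever particles are recognized by location, since the edge of a vanishing drop can push along whatever isn't secured and strand it with other debris.

In buffer, then, an unlabeled fragment might come to rest where a bright one used to be, and I'd describe the wrong fragment as a binder. A clean background would be no compensation. Collagen may cling to carbon well enough to escape this, but cellulose nanocrystals do wander and clump, so I have grounds for suspicion.

Those crystals stay put, dispersed and fluorescent in 1% gelatin, and remain visible in TEM. I'll favor the gel and pilot that formulation: equal masses of dilute suspension and 2% gelatin, 5 µL per grid, 2 minutes to settle, blot, image promptly, then dry with no rewetting.

Two things may not carry over. The cellulose mixture spends 15 minutes at 45 °C, which could denature collagen, so I'll let the dissolved gelatin cool to about 30 °C before mixing. Also, protein fibrils may show poorly against a protein film. I'll include a gelatin-only blank and a buffer grid, and commit to gelatin if the fragments are bright, distinguishable in TEM and arranged alike in both images.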